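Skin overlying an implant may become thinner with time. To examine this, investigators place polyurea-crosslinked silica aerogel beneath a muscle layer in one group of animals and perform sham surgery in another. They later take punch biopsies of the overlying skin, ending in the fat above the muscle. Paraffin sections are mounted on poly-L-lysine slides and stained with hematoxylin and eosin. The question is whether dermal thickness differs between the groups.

What a slide must hold is determined by what enters the block. When the blade passes through this aerogel, the slice readily separates from poly-L-lysine during early staining, which is the reason for mounting such specimens on egg albumin. Here the punch ends above the muscle and the implant lies beneath it. Only ordinary tissue reaches the block, so the usual slides and staining are appropriate.

The measurement then follows from geometry. A slanted cut exaggerates a layer's thickness, so embed each biopsy on edge and section perpendicular to its surface. Processing shrinks tissue, so treat both groups identically.

Thickness also varies along a section. On coded slides, measure from the base of the epidermis to the boundary between dermis and fat at several evenly spaced points, avoiding folds. Readings from one animal are related, so average them into one value per animal.

Finally, subtract the sham group's mean from the implanted group's mean and report a confidence interval. That difference estimates the implant's effect on dermal thickness.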